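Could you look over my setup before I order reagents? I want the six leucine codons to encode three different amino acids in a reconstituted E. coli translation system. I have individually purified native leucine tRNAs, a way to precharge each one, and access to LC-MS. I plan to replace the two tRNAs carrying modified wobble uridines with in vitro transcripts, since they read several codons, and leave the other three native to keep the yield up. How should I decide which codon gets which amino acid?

Make all five leucine tRNAs as transcripts, including the three you meant to keep. Each codon goes to whichever tRNA competes best for it, so the competitors need to be evenly matched. A native tRNA can take a transcript's codon despite a mismatch, probably because its modifications improve interactions with the ribosome and EF-Tu. Your mixture could therefore behave much like a fully native set.

Use hyperaccurate S12 ribosomes too, because even transcripts can take one another's codons on ordinary ribosomes. These will not rescue your original mixture. At the third position they reject G:A pairs (anticodon base first) and reduce 2'-O-methyl-C:A reading, but they still admit C:A and expanded reading by uridine 5-oxyacetic acid.

Then measure the competition.

1. Charge each transcript separately with a different leucine isotopologue.
2. Pool them and confirm that the charged species are equally abundant by derivatization, nuclease P1 digestion and mass spectrometry.
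3. Translate one reporter per codon for 30 minutes at 37 °C with about 5 µM of each tRNA. Omit free leucine and its synthetase to prevent recharging.
4. Subtract natural isotope overlap for peptides within four daltons. Calculate each share as that tRNA's corrected peak intensity divided by the sum for all competitors.
5. Give each codon to its dominant reader, looking hardest at the A-ending codons. Check the product mass from a template combining your chosen codons.

Repeat the fidelity check with any non-canonical amino acids, which can upset the balance. Begin near 10–15 µM per tRNA and raise any that loses its codon toward 30 µM. Yield may fall to about a quarter of canonical translation.

The evidence is limited to leucine and valine in vitro and is thin for mixed sets. If you want to retain any native tRNA, put that exact mixture through these steps first.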